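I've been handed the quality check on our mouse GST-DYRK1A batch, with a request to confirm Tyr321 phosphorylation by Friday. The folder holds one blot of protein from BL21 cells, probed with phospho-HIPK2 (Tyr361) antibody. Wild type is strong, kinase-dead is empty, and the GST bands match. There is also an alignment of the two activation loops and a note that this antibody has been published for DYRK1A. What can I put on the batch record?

I should write "tyrosine autophosphorylation detected, residue not identified" and name the antibody. The alignment and prior use tempted me, but this reagent sees bacterial Y321F protein too, so neither proves specificity. The empty lane can't help, since a dead enzyme phosphorylates none of its tyrosines. I don't know how much of our band is off-site.

To go further, I'll express Y321F beside both constructs and look for an antibody that detects wild type but misses Y321F, checking that the mutant remains positive for general phosphotyrosine. Failing that, I'll request tandem mass spectrometry.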